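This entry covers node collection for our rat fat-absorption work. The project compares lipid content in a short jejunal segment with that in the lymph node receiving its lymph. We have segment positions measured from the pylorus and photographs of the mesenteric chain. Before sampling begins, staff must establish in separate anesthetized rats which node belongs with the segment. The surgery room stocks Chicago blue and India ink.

A quick map made with either stock bottle could implicate too many nodes or none. In mouse intestine, 2% Chicago or Evans blue spreads beyond the segment, while India ink and graphite fail to drain visibly.

1. Obtain black Chinese calligraphy ink, such as AMI. In mice it combines a confined deposit with nodal staining within seconds. Carbon content alone does not predict this behavior.
2. Test it as supplied in rat ileum. The support is qualitative and comes from mice, with one brand per ink, so volume and timing may need adjusting. Look for a compact deposit and a darkened lymphatic and node within a minute.
3. In each mapping animal, expose the chain and start filming first, because filling is easily missed.
4. Inject 10 µl initially through a horizontal 29G needle, bevel up. A subserosal pocket shows that you have avoided the lumen.
5. Trace the vessel and photograph at one minute. Record the position directly, since mouse node numbering may not transfer.
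6. If sound pockets never drain, try another ink before questioning the anatomy, because an unsuitable ink mimics absent drainage.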